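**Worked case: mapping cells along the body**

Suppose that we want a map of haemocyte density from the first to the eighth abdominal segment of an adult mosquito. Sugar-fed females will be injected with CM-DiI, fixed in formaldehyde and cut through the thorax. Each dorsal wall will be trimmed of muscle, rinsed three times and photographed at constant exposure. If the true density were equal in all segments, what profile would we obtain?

One end of the mapped region lies against tissue that the preparation injures, while the other lies far from it. Wherever injury lets a bystander tissue absorb the label, its brightness conceals the intended targets nearby. The error follows the damage, and so can pass for a spatial pattern in the specimen.

The bystander here is flight muscle. CM-DiI picks out haemocytes in the whole animal, but also enters fibres disrupted by cutting and trimming. An even distribution would therefore appear to dip in segment one, while the count in segment eight would hold up. We might report a zone near the thorax that haemocytes avoid. Neither the fixation nor the rinses can be assumed to prevent this.

The front of the map must come from uncut animals. After 20 minutes of labelling at 27°C, cold-anaesthetise each mosquito, lay it dorsal side up with the wings moved aside, and count through the cuticle. To measure the distortion, dissect those same individuals, recount, and subtract the dissected count from the intact count. There is no standard correction factor, so use the intact counts for segment one.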